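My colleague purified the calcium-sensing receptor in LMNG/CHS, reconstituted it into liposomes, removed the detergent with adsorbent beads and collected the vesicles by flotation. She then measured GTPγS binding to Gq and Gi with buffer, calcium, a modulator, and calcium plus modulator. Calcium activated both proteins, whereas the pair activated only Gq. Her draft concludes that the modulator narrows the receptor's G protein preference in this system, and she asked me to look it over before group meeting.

Keep the conclusion and present it as drafted. What decides the matter is where the receptor sat during the measurement, and hers sat in lipid vesicles.

The mention of LMNG/CHS could make a reviewer pause. A receptor assayed in those micelles can lose one partner under one ligand condition and still give convincing signals elsewhere, which looks just like selectivity imposed by the ligand. Had she used the solubilized protein directly, I would have asked for the same four conditions in lipid before accepting the claim. But she used detergent only for purification and removed it before collecting any activity data. The Gi response disappeared with a bilayer present, so there is no reason to request another reconstitution.

The remaining work is ordinary presentation. She should plot the independent replicates, test each treatment against its buffer baseline, and show the direct comparison between calcium alone and calcium with modulator. The legend should give ligand concentrations and lipid composition. Her phrase "in this system" is appropriate, since signaling in cells is a separate question.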